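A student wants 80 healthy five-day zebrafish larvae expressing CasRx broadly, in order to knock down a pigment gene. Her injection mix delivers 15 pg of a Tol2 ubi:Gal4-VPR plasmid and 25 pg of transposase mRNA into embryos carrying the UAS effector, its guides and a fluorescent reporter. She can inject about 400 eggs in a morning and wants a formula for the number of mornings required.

Each usable larva must stay healthy and express the reporter. If s is the fraction healthy at day five and r is the reporter-positive fraction among those, N injections yield N × s × r larvae. She therefore needs N = 80/(s × r), plus a margin.

However, s depends on the protein being made. Tol2 integrates the driver, and the ubiquitin promoter keeps it on broadly. For Gal4-VPR at her dose, s is close to zero, so N becomes impossibly large. The few survivors probably express little driver anyway.

She must raise s. Most embryos tolerate QF-VPR at that dose, which implicates Gal4's DNA-binding domain because VPR is common to both. The mechanism is unknown. The procedure follows from this.

1. Switch to QF-VPR, with the effector and reporter under QUAS. If Gal4 is essential, test far lower doses or inducible or tissue-specific expression. Driver mRNA suits only early readouts. Apply changes equally to comparison groups.

2. Measure s × r locally, because the thresholds come from a single laboratory. Try 1, 3, 7.5 and 15 pg, with about 100 embryos per condition over three clutches, recording normal, deformed and dead larvae through day five. Keep the transposase, since omitting it hides the toxicity.

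3. Inject transposase alone and a frameshifted driver with transposase. If neither lowers s, the expressed protein causes the loss.

4. Apply the formula. If s × r were 0.4, she would need 200 embryos, or about 250 with a margin, which is one morning.

5. For a stable line, favor inducible or tissue-specific expression, since high QF-VPR levels also lower s. One-hour shocks at 37°C from day two are a starting point.

6. Confirm brightness and pigment knockdown in survivors and offspring, because the formula counts larvae without showing that CasRx works.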